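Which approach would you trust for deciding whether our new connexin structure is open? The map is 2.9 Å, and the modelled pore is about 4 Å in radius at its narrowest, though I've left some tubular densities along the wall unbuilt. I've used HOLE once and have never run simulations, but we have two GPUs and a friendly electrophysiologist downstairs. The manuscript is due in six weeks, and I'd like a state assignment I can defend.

I'd trust a pore profile that accounts for the unbuilt density, backed by electrophysiology. A 4 Å radius is enough for largely hydrated small ions, but it's on the narrow side for an open connexin, and HOLE treats anything unbuilt as empty space. Those tubes could be lipid or detergent, and could change the answer.

1. This week, inspect the tubes in both half maps and a C1 reconstruction. Fit plausible acyl chains in a copy of the model, then run HOLE with and without them, with truncated side chains completed. If the pore stays wide, your case is much stronger. If it falls below about 2 Å, I'd call it occluded, and anything between is ambiguous.
2. Next, compare the N-terminal helices with published structures. They line the wall in open-like Cx46/50, whereas helices lifted across the entrance with lipids beneath suggest a gated state. If yours are unresolved, your radius is only an upper limit. Symmetry expansion and focused classification can reveal a mixture.
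3. Talk to the electrophysiologist today, since recordings could take a month. Compare your exact construct with wild type and mock controls, near your sample's pH and calcium, using cell pairs for a gap junction or single cells for a hemichannel. This shows whether the construct can open in those conditions, though it can't identify the state on the grid.
4. Add simulations only if the constriction is hydrophobic or borderline and someone experienced can check the setup. CHARMM-GUI and GROMACS, with three 100 ns backbone-restrained runs each with and without the chains, would test whether the pore stays wet. Simulating only the empty pore would repeat the model's assumption.

Stop analysis at week four and report both profiles. If the profiles, N-termini and recordings agree, write "consistent with an open state". Otherwise, name the conformation by its N-terminal position and pore density, and say that its conductance is unresolved.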